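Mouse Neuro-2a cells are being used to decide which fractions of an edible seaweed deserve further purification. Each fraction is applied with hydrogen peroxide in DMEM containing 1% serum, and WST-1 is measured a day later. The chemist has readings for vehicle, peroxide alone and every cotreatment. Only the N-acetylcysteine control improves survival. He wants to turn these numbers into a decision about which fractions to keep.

Let V be the vehicle signal, H the peroxide signal and F the signal with fraction plus peroxide. Injury removes V − H and treatment restores F − H, so percent protection is 100 × (F − H) / (V − H).

All three terms come from one medium, so the ratio describes only that medium. In human SH-SY5Y cells, low-serum DMEM can leave F near H for a compound that protects in Neurobasal without pretreatment. N-acetylcysteine raises the signal in both, so its success cannot vouch for the fractions.

The missing information must therefore come from a second medium. A day before exposure, he should place sister cultures in serum-free Neurobasal-A with 0.4% antioxidant-free B27. Since medium can also alter V − H, he should titrate peroxide to equal proportional losses. He should then check toxicity and cell-free interference, repeat the cotreatment in both media, and test the fraction-by-medium interaction before discarding anything.

Evidence is slight even in SH-SY5Y, and transfer to Neuro-2a is unproven. Including 5 µM carnosic acid in both media offers a direct check.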